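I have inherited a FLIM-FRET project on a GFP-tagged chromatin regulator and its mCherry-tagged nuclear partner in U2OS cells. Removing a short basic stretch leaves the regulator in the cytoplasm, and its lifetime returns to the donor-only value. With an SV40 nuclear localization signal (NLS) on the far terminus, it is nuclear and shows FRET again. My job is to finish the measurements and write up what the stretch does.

Before I call it an import signal and nothing else, I should consider what that last construct contains. We removed one basic patch and supplied another, which might occupy the same binding site. A flexible chain could deliver it there even from the far terminus, and a lifetime cannot tell me which patch is engaged.

I need a donor that enters the nucleus on its own motif. I will align the stretch to the four-residue classical monopartite core, where importin depends on positions one, two and four. Then I will change only position three, once to alanine and once to something milder, with no SV40 signal attached. After confirming that both mutants are nuclear, I will measure them beside wild type and the deletion at comparable acceptor levels.

Loss of FRET in a nuclear mutant would implicate the stretch beyond import. I would confirm that by co-immunoprecipitation, since FRET also depends on geometry. Unchanged FRET would show only that position three tolerates those changes. Substitution by the added signal is an untested explanation, but for now the binding role stays unresolved.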